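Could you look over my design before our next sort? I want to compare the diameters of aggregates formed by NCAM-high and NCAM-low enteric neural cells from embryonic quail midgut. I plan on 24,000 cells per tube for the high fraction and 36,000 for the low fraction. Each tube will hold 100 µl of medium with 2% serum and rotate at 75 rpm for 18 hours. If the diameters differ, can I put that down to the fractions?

Yes, a direct comparison is appropriate. Unequal loading becomes a problem in this assay when some tubes reach about 0.67–1.0 million cells/ml, where aggregates are smaller and much more plentiful. Your tubes work out at 0.24 and 0.36 million cells/ml. Both lie comfortably inside the range of 0.17–0.5 million over which diameter hardly changes, so your difference in input should not create an appreciable difference in size.

Run both fractions side by side in the same batch of medium, keeping the speed and duration you have chosen. At 18 hours, photograph each sample and measure the round, well-defined aggregates, applying the same selection rule throughout. Calculate an average diameter for each tube, repeat with independent sorts, and compare the fractions within each sort.

You should expect the NCAM-high cells to make the larger aggregates, and you can read a consistent difference as a property of the fractions. No density correction or extra dilution series is needed. Go ahead with the cell numbers you proposed.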